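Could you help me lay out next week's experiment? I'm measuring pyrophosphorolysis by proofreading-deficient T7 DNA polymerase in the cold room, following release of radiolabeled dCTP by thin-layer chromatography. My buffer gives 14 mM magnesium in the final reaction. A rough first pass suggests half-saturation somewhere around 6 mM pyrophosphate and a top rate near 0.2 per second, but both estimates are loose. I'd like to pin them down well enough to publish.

The usual design premixes pyrophosphate with magnesium, which caps you at about 5 mM dissolved, below your estimated midpoint. Move pyrophosphate into a magnesium-free enzyme–DNA mix and trigger with the metal. That buys around 30 seconds before solids appear, enough for several half-lives at your upper concentrations. Go to 12 mM and fit the hyperbola using rates exactly as measured. Resist adjusting for metal occupancy, since sluggish dCTP release probably sets the pace. Few conditions have been tested, so clock turbidity first, and raise magnesium if early rates drop at the top.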